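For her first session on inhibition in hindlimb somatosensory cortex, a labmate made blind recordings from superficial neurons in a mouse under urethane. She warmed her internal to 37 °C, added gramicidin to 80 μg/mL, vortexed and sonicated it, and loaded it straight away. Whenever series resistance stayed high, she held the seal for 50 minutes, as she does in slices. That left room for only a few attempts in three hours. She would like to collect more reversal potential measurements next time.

Her solution is well prepared, but she is staying with failures five times too long. Under these conditions, a patch destined to work drops from around a gigohm to a few tens of megohms within about 10 minutes. By the available account, one that has missed 100 MΩ by then never becomes usable. Each stalled seal thus cost her 40 minutes that could have gone to other neurons.

Next session, she should time every attempt from the gigaseal and track resistance at least once a minute, using Rs (MΩ) = 10 / transient peak (nA) for a −10 mV step. A plateau beneath 100 MΩ is her cue to record. A reading above it at minute ten is her cue to withdraw and change pipettes, even if it is inching lower. A fast fall is normal, whereas rupture shows as an abrupt, enduring swing of the GABA-A reversal toward 0 mV.

The deadline has not been formally tested, so she should chart successes and failures alike. Mostly failed seals should prompt remixing. Last-minute successes justify following a few slower patches, with a later deadline adopted only if those produce good recordings.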